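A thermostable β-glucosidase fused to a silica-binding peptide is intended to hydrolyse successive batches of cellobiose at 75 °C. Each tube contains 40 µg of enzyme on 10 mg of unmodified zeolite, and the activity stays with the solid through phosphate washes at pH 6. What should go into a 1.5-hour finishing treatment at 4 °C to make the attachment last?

Activity survives washing because the peptide binds, but that binding is reversible. Glutaraldehyde cannot anchor protein to amine-free zeolite, so permanence requires links between enzymes. A brief, cold reaction at the customary 0.5% makes too few, leaving perhaps half the activity removable. It follows that the dose must rise, to about 10%. Stock volume equals final volume × target concentration ÷ stock concentration, so 200 µL needs 80 µL of 25% stock and 120 µL of buffer. This is no established optimum, so confirm that 1 M betaine strips uncrosslinked particles while treated ones stay active and release nothing.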